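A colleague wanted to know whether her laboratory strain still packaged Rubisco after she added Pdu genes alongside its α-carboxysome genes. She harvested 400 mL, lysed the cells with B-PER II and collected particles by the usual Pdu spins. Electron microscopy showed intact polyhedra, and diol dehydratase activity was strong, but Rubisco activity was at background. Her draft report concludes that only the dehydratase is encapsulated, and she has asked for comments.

The conclusion is premature, because a Pdu preparation can miss the entire Rubisco-containing population. The two compartments need not purify together, even when they match in diameter and share shell proteins. She should regrow the strain, divide it before breaking the cells, and give one half the standard Pdu procedure and the other the standard carboxysome procedure, altering neither. Both products need both enzyme assays. Single-operon controls should go through each route too, since the evidence comes from one host. If Rubisco remains missing, she should search the lysate and discarded fractions.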